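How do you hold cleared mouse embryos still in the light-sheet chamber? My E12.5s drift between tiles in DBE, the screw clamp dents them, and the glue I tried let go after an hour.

I'd embed them in agarose before dehydration and clamp the block, so that nothing presses on the embryo. Agarose clears in DBE and becomes firm enough to grip.

After staining, set each embryo in 1 to 1.5% low-melting agarose in water or PBS, cooled to about 37°C. Leave 2 to 3 mm around it and a 5 to 10 mm foot for the screw. Take the block through your methanol series, allowing at least an hour per step, with two changes of 100% methanol, one overnight, then DCM and DBE as usual. Any remaining water leaves the block cloudy. Tighten the screw just until it holds, with a small flat shim to spread the load.

For the embryos you've already cleared, there are three reasonable options:

- A cradle cut from PTFE or polypropylene is the gentlest. Wedge the embryo in with offcuts of cleared agarose, keeping the walls out of the light path.
- A fine insect pin through a region you don't need works well if some damage is acceptable. Use two to prevent rotation.
- UV-curing optical adhesive is worth trying when you need access from all sides. Blot the contact point, cure a small bead on a clean, dry holder, and soak a test piece in DBE overnight first. DBE softens many glues, and a film of it on the tissue spoils the bond.

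If none of those holds, you can return the embryos through methanol to PBS, embed and clear again. Antibody labeling usually survives, but try a spare one first.

Before imaging, let the mounted sample sit in the filled chamber for 20 to 30 minutes to equilibrate, slow the stage, and use 15 to 20% tile overlap. Then image one landmark, run through the tile positions and return to it. If it has shifted while the block is tight, check whether the holder itself is rocking in its seat.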